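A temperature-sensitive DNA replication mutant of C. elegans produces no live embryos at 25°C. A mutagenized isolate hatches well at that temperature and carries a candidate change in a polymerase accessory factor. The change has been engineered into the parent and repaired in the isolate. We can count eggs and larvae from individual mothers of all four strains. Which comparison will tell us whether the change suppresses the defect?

Take a simplified model in which embryos hatch when replication function exceeds a threshold H. Parental function F(T) falls as temperature T rises. The candidate adds s, and background variants add b.

Recovery in the screen establishes only that F(25) + s + b > H. The engineered parent lacks b, so F(25) + s can remain below H even when s is positive. Both it and the parent then give almost no larvae.

Cooling raises F. The candidate becomes visible when F(T) < H < F(T) + s, a window adjoining the parent's own survival limit. If F changes steeply, half a degree can decide the outcome.

The model cannot locate that window, so lower the parent's temperature in 0.5°C steps until hatching begins. Assay all four strains together at every step from there to 25°C, comparing each mother's hatched fraction within temperatures.

Rescue only below 25°C demonstrates partial suppression. Repair removes s, so lost rescue shows necessity in the isolate. Discard the candidate only if repair changes nothing and the engineered allele fails even near the parental limit.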